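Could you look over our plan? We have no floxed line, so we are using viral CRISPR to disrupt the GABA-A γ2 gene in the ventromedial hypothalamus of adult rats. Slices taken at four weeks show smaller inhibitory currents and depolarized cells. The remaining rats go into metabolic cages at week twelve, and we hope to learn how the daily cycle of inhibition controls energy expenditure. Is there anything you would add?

Verify that the neurons survive through week twelve. Adult γ2 loss can resemble clean disinhibition at four weeks yet kill cells by eight to twelve, leaving you studying a lesion. At all three times, stain for cleaved caspase-3 and count neurons independently of the viral reporter, alongside control-guide rats. The evidence comes from another nucleus in mice, so establish your own timing. To test the daily cycle, replace γ2 in adults with a constantly expressed, guide-resistant copy, then confirm steady, near-normal protein, preserved inhibition without a day–night difference, and survival.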